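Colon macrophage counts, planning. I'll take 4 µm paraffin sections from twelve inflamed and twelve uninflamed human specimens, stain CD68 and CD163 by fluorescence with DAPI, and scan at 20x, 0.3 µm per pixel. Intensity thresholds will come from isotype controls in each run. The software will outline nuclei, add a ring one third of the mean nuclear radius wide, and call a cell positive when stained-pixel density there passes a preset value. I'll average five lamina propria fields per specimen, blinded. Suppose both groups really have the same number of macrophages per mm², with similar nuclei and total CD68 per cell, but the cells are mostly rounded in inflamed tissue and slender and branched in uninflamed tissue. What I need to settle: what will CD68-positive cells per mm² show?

The software counts nuclei with enough CD68 immediately around them. For a nuclear radius of roughly 3 µm, the ring is about 1 µm wide, or three pixels, so it samples very little cytoplasm.

The main risk is that shape determines what falls inside this ring. A rounded macrophage surrounds its nucleus with CD68-bearing granules and should usually pass. A slender cell has little cytoplasm beside its nucleus and carries much of the same CD68 in processes beyond the ring or outside the section. Its ring contains mostly unstained neighbouring tissue. This would be harmless if both shapes comfortably exceeded the cutoff, but granular staining in so narrow a band makes that unlikely. Isotype thresholds and blinding cannot correct it.

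Detached processes could make neighbouring nuclei positive, but such glancing contacts will seldom fill enough of a ring to compensate.

CD68-positive cells per mm² will most likely appear higher in inflamed tissue despite equal true numbers, because branched cells are undercounted. The size of the gap depends on the cutoff. Detection should be checked against manual counts of nucleated macrophages in both groups, with whole-cell segmentation adopted if recovery differs. CD68-positive area is a useful companion measure, although it also depends on shape.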